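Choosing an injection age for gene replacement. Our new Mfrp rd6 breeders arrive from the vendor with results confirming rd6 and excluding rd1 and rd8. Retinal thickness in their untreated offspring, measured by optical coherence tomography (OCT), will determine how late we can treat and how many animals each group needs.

1. Before pairing, Sanger sequence every founder's Pde6b exon 13 for rd10 (c.1678C>T). Purchased rd6 stock can carry it, at unknown frequency, and exon 7 rd1 assays miss it.
2. Breed only noncarriers, which show C alone on the coding strand. Two carriers produce about one-quarter homozygotes, whose outer nuclear layer disappears by six weeks, falsely shortening the treatment window and inflating variance.
3. Scan the first litters at four and six weeks before fixing ages or group sizes. Detachment or severe thinning in a subset suggests a mutation the panel omitted.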